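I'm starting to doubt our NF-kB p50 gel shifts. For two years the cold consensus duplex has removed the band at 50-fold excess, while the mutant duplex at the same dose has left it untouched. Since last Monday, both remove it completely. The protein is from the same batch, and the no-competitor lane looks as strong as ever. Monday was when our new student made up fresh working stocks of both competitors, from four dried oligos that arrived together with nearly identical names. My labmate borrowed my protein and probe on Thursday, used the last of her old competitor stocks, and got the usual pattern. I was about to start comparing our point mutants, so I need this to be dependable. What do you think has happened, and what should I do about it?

The new competitor stocks are almost certainly at fault, since your labmate's result clears your protein and probe. These are the likely errors, in order:

1. The strands were mixed up. Pairing each consensus strand with a mutant partner gives two mismatched duplexes, both of which may still bind p50. Alternatively, consensus DNA went into both tubes. Simply swapping the finished tubes would have reversed your pattern.
2. Both stocks are too concentrated through a resuspension or dilution error. At a large enough excess, even the mutant competes.

Go through the tube labels, synthesis sheets and calculations with the student, and measure A260 on both stocks, which will expose a large concentration error. Then remake the duplexes from the verified single strands. Mix equimolar partners at 10 µM in 10 mM Tris, 50 mM NaCl and 1 mM EDTA, heat to 95 °C for five minutes, and cool slowly. If the original tubes might be contaminated, reorder them as preannealed duplexes with distinct names. That is cheap enough to do today as a backup.

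Run Monday's and the fresh competitors side by side at 5, 15 and 50-fold excess. Start the point mutants once the fresh pair gives your usual pattern, keeping aliquots of it as controls for every gel. Repeat any competitions done with Monday's stocks, and check anything else made up that day.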